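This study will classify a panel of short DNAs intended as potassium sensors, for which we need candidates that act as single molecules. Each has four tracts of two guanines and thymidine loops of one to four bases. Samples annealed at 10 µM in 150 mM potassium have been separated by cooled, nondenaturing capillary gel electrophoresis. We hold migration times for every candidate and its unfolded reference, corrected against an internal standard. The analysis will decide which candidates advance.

No candidate will be rejected for arriving late. Sieving responds to shape, and loop topology can slow a two-tetrad monomer until it trails unfolded DNA and overlaps multimers. Known positions come from slab gels and few slow monomers, so we will establish the capillary order independently.

After about two weeks of cold equilibration, late candidates will undergo four tests.

1. We will heat and cool 10 µM samples at 0.2°C per minute, monitoring 295 nm. Hysteresis will count towards association, and reversibility as provisional support for monomer.
2. Eight imino NMR peaks with several above 12.0 ppm will indicate monomer. Signals mainly below 11.7 ppm will indicate multimer.
3. Immediate loss of all imino signals in D2O will support monomer, and overnight survival will support multimer.
4. Separate tenfold reductions in DNA and potassium will identify monomer peaks by their increased share.

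Classification will refer to 10 µM, because multimers present at NMR concentrations may be negligible there. Candidates with only a late peak as evidence will remain unassigned.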